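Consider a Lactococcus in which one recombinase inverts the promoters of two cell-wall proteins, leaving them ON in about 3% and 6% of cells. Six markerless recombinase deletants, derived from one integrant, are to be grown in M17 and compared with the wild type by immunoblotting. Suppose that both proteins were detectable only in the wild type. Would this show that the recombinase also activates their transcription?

The comparison sets a mixed population against clones that can no longer change. Such clones usually carry the majority state, so their agreement may reflect ancestry alone.

About nine cells in ten here are OFF/OFF, and six siblings could easily all be. Their blank blots would be mistaken for loss of an activator when the promoters merely faced backwards.

The claim needs ON promoters in cells without the enzyme. Type the deletants, then give one the recombinase on a replicating plasmid and cure it afterwards to lock new combinations. This can overcome the bias in Bacteroides, possibly through higher expression, but is a proposal for Lactococcus. Check by PCR that both orientations of each promoter are abundant before withdrawing selection. Then type plasmid-free clones, about 30 for a combination at 10%, and repeat the blots on several independent ON isolates.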